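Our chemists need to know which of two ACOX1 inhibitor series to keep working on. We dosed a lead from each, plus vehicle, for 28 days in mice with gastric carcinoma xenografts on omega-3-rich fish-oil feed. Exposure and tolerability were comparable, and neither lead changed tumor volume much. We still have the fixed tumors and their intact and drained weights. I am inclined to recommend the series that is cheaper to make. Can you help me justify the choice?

Hold the recommendation until you know how much live carcinoma each lead left behind. On that feed, an effective ACOX1 inhibitor can leave a full-sized mass, apparently sustained by fluid, necrosis and possibly stroma. Your tie could hide a real difference.

Ask histology for complete cross-sections from a minimum of three evenly spaced levels, stained for pan-keratin, vimentin and nuclei, plus adjacent H&E. Insist on whole-slide analysis that includes ragged specimens, because picking tidy regions penalizes the more destructive compound.

Have a blinded analyst apply one set of thresholds to measure non-necrotic, keratin-positive cells with intact nuclei. Express their area as a fraction of all tissue, with stroma and necrosis included and skin, tears and cavities removed. That fraction times drained weight gives each mouse's burden.

Compare log burdens between the leads and against vehicle, and let cost decide only if efficacy is comparable. The evidence for hidden responses is sparse, so audit each group's scoring manually and see whether composition explains any departure from the volumes.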